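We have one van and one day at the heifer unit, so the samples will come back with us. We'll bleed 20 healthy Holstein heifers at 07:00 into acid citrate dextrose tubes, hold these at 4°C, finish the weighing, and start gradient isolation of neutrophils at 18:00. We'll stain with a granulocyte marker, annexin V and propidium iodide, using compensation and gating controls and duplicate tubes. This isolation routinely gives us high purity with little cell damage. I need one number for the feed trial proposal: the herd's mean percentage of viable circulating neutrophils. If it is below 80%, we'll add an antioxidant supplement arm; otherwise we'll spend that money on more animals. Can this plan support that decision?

So we need the percentage in the tube to stand for the percentage in the heifer, at least well enough to land on the correct side of 80%. Twenty animals should give a usable mean if they represent the herd, and the granulocyte marker, compensation and duplicates look after the counting. The isolation is routinely gentle, too, but that only tells us it adds little damage. It doesn't tell us what state the cells are in after waiting from 07:00 to 18:00.

That's eleven hours, for a cell whose time in circulation is itself measured in hours. In the animal, ageing neutrophils are cleared and replaced, so I'd expect the great majority to be viable in a healthy heifer. In a tube, the dying ones accumulate. Citrate and dextrose help, and cold slows apoptosis, but chilling and rewarming can also disturb neutrophils and their membranes. They might hold up well, but nothing here establishes that, and duplicates would share any damage.

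Could we just treat the answer as a lower bound? Not safely, because dying cells change density and can be lost in the gradient and washes, making the survivors look better than the starting sample. And a result of, say, 72% could reflect either the herd or the storage. We might buy an antioxidant arm to treat something that happened in the van.

Does having one van force that delay? It forces the journey, but the wait during weighing comes from bleeding first. Unless something fixes the bleed at 07:00, we can reverse the order.

So I wouldn't base the decision on this plan as written. Let's weigh first, bleed just before leaving, and stain on arrival in whole blood with gentle red-cell lysis, using calcium-containing buffer for annexin V and skipping the gradient. Beforehand, let's compare a few locally drawn cattle samples fresh and after a journey-length hold. If those agree, we can apply the 80% rule.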